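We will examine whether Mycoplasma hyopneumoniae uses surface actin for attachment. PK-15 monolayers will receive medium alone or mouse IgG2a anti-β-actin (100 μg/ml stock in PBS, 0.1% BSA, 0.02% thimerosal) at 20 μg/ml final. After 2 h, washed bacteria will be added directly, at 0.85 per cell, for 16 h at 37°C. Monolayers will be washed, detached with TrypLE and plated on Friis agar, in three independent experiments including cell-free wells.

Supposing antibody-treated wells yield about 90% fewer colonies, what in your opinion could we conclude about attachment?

Colony counts measure attachment only if the bacteria and monolayer stay alive. Diluting this antibody fivefold leaves 0.004% thimerosal, roughly 100 μM, present throughout the 16 h incubation. That much preservative should kill or strongly inhibit mycoplasmas and damage PK-15 cells, and the medium control contains none.

A 90% reduction therefore permits no conclusion about attachment or actin. Nonspecific IgG2a effects are unlikely to be that large, whereas toxicity could explain it all. Cell-free wells mainly measure binding to plastic and cannot correct for this. Repeat with preservative-free antibody and an isotype control in matching buffer, confirming bacterial viability and monolayer integrity at 16 h.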